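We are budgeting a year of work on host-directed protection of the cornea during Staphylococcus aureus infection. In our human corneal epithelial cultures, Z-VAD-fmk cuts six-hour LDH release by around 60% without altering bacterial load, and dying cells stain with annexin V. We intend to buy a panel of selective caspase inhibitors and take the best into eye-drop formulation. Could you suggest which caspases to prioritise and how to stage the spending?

Find out whether removing caspases genetically protects these cells before you buy the panel. Your programme rests on Z-VAD-fmk, which also inhibits staphopain A, an S. aureus protease that promotes epithelial death with apoptotic features, including annexin V staining. Expect most early lysis to depend on that enzyme in strains that use it, while bacterial load does not. You could spend the year pursuing the wrong organism's enzyme.

Stage the work as follows.

1. Compare infected parental and caspase knockout cells, starting with a caspase-3/7 double knockout and extending to other candidates. Record a caspase reporter together with a membrane-impermeant dye. Activation that appears late is insufficient grounds for choosing a target.
2. Meanwhile, verify staphopain A secretion by your strain. Run a fluorogenic assay on the purified protease across a Z-VAD-fmk range bracketing your dose, with E-64, vehicle and enzyme-free controls.
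3. Obtain a matched wild-type, protease-null and complemented set, and infect with and without drug. Live infection is necessary because this killing needs cytosolic bacteria. After removing matched uninfected backgrounds, score protection as 1 − (LDH with drug / LDH with vehicle).
4. Collect samples to ten hours or beyond, until the slower-killing mutant gives a usable signal. Continued rescue indicates an additional target, possibly host cathepsins or calpains as well as caspases. Vanishing rescue leaves both direct inhibition and downstream caspases open, which the knockouts help separate.
5. Release the panel budget for caspases whose loss protects, and counter-screen those compounds against staphopain A before formulation. If knockouts die normally and Z-VAD-fmk still rescues them, redirect the money toward identifying its target.

Caspases may yet prove useful. Cross-inhibition is established only with purified enzyme, and these cellular controls are reasoned proposals. In the budget justification, describe your result as reduced lysis by a compound with both host and bacterial targets.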